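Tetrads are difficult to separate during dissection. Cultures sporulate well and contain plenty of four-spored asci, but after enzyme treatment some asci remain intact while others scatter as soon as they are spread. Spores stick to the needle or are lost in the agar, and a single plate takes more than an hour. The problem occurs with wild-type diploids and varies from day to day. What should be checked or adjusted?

Uneven digestion is the likeliest cause, with wet plates adding to the trouble.

1. Standardize digestion. Suspend cells thoroughly, until barely cloudy, in 50 µl of 1 M sorbitol with 0.5 mg/ml Zymolyase 100T from single-use aliquots. Incubate at 30°C and sample at 5, 10 and 15 minutes, choosing the point when most tetrads loosen into diamonds. Keep culture age consistent.
2. Handle digested asci gently. Add 150 µl of cold sorbitol, keep on ice, and run a drop across a tilted plate without vortexing or spreading.
3. Dry level, 2% agar plates for two to three days at room temperature, and let the drop soak in fully.
4. Clean the needle, and replace it if chipped or not meeting the agar flat.

If a colleague's good digest also misbehaves, suspect your plates or needle. To separate stubborn spores, rest the needle beside them and tap the stage.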